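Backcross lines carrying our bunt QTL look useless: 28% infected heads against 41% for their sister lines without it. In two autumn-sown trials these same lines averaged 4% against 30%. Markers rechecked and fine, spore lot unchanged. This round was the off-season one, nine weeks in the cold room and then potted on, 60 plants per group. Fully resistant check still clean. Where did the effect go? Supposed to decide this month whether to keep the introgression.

Keep the introgression. Two field trials showing 4% against 30% outweigh one small off-season test, and the effect was most likely masked by the conditions. Partial bunt resistance can depend heavily on temperature and early growth, and nine weeks of steady cold followed by potting on may favor the fungus enough to hide a QTL that works well outdoors. The clean check doesn't exclude that, because strong resistance can hold where a partial one slips.

Sampling noise probably contributes too. Heads on one plant tend to share their fate, so your sample size is nearer 60 than the head count. On that basis, the 13-point difference carries a margin of roughly 17 points either way, covering anything from no benefit to about the field difference. The 28% in carriers does still suggest weaker protection indoors.

If you still have the plants or records, rescore by plant, line and tray this week. A rise across all carriers points to the regime, while one or two bad trays suggest uneven inoculation or position. Also compare tiller numbers, since potted plants with few heads lose the late tillers that can shift the percentage.

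For confirmation, sow the sister lines in autumn in four replicates, ideally at two sites. To check whether the regime is responsible, also run 100 to 150 plants per group through the cold room from the same inoculated batch. A second poor result there alone would mean the off-season test is unsuitable for selecting this QTL. Advance by marker meanwhile. I'd reconsider only if the advantage disappears in the field, though it's sensible to pair this QTL with another resistance source, especially for areas where seedlings sit through similarly long cold spells.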